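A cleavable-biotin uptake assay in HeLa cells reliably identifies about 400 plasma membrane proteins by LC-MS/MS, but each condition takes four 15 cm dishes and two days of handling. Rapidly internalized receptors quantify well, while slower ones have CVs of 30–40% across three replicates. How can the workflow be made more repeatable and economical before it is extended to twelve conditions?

I would fix the stripping background first, then scale down. Slow receptors give little signal above the biotin that survives stripping, so small differences in stripping probably explain their CVs. Losses during capture and digestion come next, followed by sparse MS sampling.

To distinguish these, run triplicate zero-minute stripped controls, process one pooled lysate three times, and inject one digest three times. High or variable zero-minute signals implicate stripping, while the other two isolate preparation and instrument noise.

1. Standardize the strip. Use three 15-minute washes with fresh, ice-cold 100 mM MesNa at pH 8.6, then quench with iodoacetamide. Aim for at least 98% removal, but judge the remainder against your measured uptake: at 2% uptake, a 2% residual is half the signal. If it matters, mask it on intact cells with 25 to 50 µg/mL free streptavidin for 30 minutes on ice. Wash extensively before lysis, or the excess will mask internalized biotin too. Residuals vary between labs and masking may not help, so check that it lowers the zero-minute signal while preserving internalized signal.

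2. Increase the slow receptors' signal. If the biology allows, use 20 to 30 minutes of uptake, accepting that fast receptors will have begun recycling. Keep confluence constant, and warm and chill dishes on metal plates.

3. Switch to data-independent acquisition if you haven't already, since it reduces missing values at low input. TMTpro is a good alternative when instrument time is limiting, because twelve conditions and controls fit in one set, although reagents cost more and ratios are compressed.

4. Simplify capture. Use magnetic streptavidin beads in a deep-well plate with equal protein input, starting around 50 µL of slurry per milligram. Wash out detergent and digest on the beads. If streptavidin peptides dominate, elute with DTT and use SP3 cleanup.

5. Titrate the input. Test lysate equivalent to two, one and half a 15 cm dish in triplicate, and choose the smallest amount that keeps your slow receptors near a 20% CV. One dish is a reasonable target.

For the full experiment, run all twelve conditions in staggered, randomized order on each of four days, with surface and strip controls. Freeze the lysates and capture them together, which saves considerable handling. Subtract the identically processed strip control peptide by peptide before calculating ratios. If important receptors remain noisy despite clean stripping, measure those by targeted PRM.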